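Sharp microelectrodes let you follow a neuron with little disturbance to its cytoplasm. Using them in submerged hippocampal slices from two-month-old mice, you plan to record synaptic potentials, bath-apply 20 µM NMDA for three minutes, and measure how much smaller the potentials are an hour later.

Whatever the electrode, bath NMDA decays only as exp(−flow × time/volume), and depolarization relieves magnesium block. Receptor current can therefore outlast delivery, which probably explains why some neurons never repolarize after washout alone. Dropping them may bias your sample.

It follows that you should stop the current directly. Immediately after NMDA, perfuse the antagonist APV at 100 µM for five minutes, then rinse. Use artificial cerebrospinal fluid containing 1.3 mM Mg²⁺ and 1 mM ascorbate throughout. Lasting depression still develops. Evidence for protection is qualitative, so keep count of cells that remain depolarized.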